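A chemist stopping glutaraldehyde cross-linking would naturally assume that more lysine hydrochloride works faster. Yet the coloured reaction product appears fastest at a middling concentration. A large excess slows it, probably because of the salt that comes along.

Yeast geneticists meet a similar surprise when they use a receptor to destroy a chosen protein on command. Very abundant receptor can leave more protein behind, possibly by occupying the protein and the disposal machinery separately. The chemistry differs, but both processes deliver most at less than full force.

Now consider a job in lung biology.

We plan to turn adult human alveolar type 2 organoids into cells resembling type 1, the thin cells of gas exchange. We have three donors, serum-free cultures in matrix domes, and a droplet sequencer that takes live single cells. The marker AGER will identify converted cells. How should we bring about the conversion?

Two levers are available: blocking the LATS enzymes, and removing the Wnt activators and growth factors that sustain expansion. Pulling both is the counterpart of excess lysine or receptor, and invites a check on what is actually recovered. Markers do rise strongly, but the organoids can become unhealthy and hard to separate, leaving few cells and profiles coloured by injury. The cause is unknown.

Unlike the chemist, we ease off by leaving one lever alone, because AGER appears without withdrawal. Expand for about ten days, then add a LATS inhibitor, starting with 10 µM TRULI, to complete expansion medium for seven. Digest in TrypLE at 37°C, pipetting and looking every four minutes, for up to thirty. Expect type 2 cells alongside largely transitional type 1-like cells, and choose final conditions by live AGER-positive singlets per dome.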